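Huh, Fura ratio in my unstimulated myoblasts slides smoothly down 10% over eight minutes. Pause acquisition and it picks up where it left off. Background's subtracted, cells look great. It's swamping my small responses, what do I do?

This looks like photobleaching, which ratioing doesn't reliably cancel because the 340 and 380 signals can fade at different rates. Cut the UV dose, then correct what's left using the pre-stimulus baseline. The drift stops when acquisition stops, whereas dye leakage or a real change in calcium would carry on in the dark.

1. Reduce the total light five to tenfold. Start with a neutral density filter passing about 25%, or the equivalent LED setting, and halve the frame rate. One ratio pair every two to three seconds suits most agonist responses. Every ten seconds is enough while you're waiting, but keep the rate and illumination constant from the baseline onwards.
2. Recover the signal at the camera. Use 2 by 2 or 4 by 4 binning, whole-cell regions and your highest numerical aperture objective that transmits 340 nm. Avoid lengthening the exposure, which puts the dose back, or loading more dye, which buffers small responses.
3. Make sure the shutter closes between pairs, and find and focus the cells in transmitted light.
4. Test on a fresh field for eight minutes without stimulation. The drift should shrink roughly in proportion to the dose.

If some remains, plot a cell-free region at both wavelengths. Background can bleach too, and subtracting one fixed value then creates a drift that also stops during pauses. If it's falling, subtract it frame by frame, and use glass and phenol red-free saline to keep it low.

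For residual drift, and for the recordings you already have, average the ratio across the cells and fit D(t) = a·exp(−bt) to the pre-stimulus frames only, ideally 50 or more. Don't anchor on the final frames, where calcium often remains elevated, or you'll remove real signal. Fit against frame number if you paused or changed the rate. Extrapolate across the recording, multiply each cell's ratio by D(0)/D(t), and only then subtract its baseline. This is unreliable if the baseline is very short or has spontaneous activity, so check that unresponsive cells stay flat to the end. Run vehicle-only recordings through the identical correction to see how small a response you can trust. Brief transients usually survive this well, but small late or sustained shifts are worth repeating with less light.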